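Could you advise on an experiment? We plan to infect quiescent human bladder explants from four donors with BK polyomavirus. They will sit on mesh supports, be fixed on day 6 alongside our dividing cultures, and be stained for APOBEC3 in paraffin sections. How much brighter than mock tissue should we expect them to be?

Your resting tissue is on a timetable made for growing cells, and anything slow looks unresponsive until it gets going. Red cells given the channel activator Yoda1 lose water within minutes in saline but take hours in culture medium, probably because calcium is lower, so early sampling makes the drug seem inert.

I suspect your explants will look just like mocks, even if they can respond. In ureter, viral proteins can be widespread at day 14 with almost no APOBEC3. It appears later, mainly in virus-negative neighbours of cells being extruded.

Bladder timing needs checking, so fix infected and mock pieces at about day 21, adding day 14 if tissue allows. Co-stain for VP1, and trust a negative only with visible extrusion and a working positive staining control.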